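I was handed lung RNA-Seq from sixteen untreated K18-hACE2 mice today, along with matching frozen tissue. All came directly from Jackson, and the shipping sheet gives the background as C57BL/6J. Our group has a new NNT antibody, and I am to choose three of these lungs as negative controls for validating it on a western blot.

The obvious move is to take any three, since C57BL/6J lacks full-length NNT. But K18-hACE2 began on C57BL/6J × SJL/J, and even purchased animals can carry intact Nnt. A real band would then make me reject a good antibody. I will first count each mouse's raw reads with exact 31-base matches to retained exon 2 and deleted exon 9. Only lungs with ample exon 2 and no exon 9 qualify, and I will confirm them by PCR for both alleles. If all sixteen are carriers, I need other controls.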